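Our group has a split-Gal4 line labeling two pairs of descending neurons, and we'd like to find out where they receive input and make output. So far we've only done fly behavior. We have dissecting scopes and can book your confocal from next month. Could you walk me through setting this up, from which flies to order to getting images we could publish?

I'd cross your line to UAS-DenMark, UAS-Syt-eGFP from Bloomington, which marks dendrites red and presynaptic terminals green. Also order UAS-myr-GFP for a separate cross showing the full anatomy. Raise both at 25°C, and spend this month practicing removing the brain and nerve cord with the neck connective intact.

Dissect adults aged 3 to 5 days in cold PBS and fix in 4% paraformaldehyde for 25 minutes at room temperature. Wash three times for 15 minutes in PBS with 0.5% Triton, then block for an hour in 5% goat serum. Incubate for two days at 4°C in chicken anti-GFP (1:1000), rabbit anti-DsRed (1:500) and mouse nc82 (1:30, a neuropil counterstain from DSHB). Wash, incubate for two days in matching Alexa 488, 568 and 647 secondaries (1:500), and wash again. Mount in Vectashield with spacers to avoid crushing the tissue.

Take 20x overviews at 1 µm steps and 63x details at 0.3 µm, scanning channels sequentially without saturation. Aim for five to ten good specimens, plus identically stained and imaged controls lacking the driver (reporter crossed to w1118), and make projections with scale bars in Fiji.

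Expect mostly inputs in the brain and outputs in the cord. Both markers can spill over when strongly expressed, so judge by enrichment. This reporter may also give green background in the subesophageal zone, where many descending neurons have real terminals. Call puncta there outputs only if they follow your cells' branches in single sections and clearly exceed the driverless controls. Try matching your cells to the connectomes through NeuronBridge too, since that can reveal their synaptic partners.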